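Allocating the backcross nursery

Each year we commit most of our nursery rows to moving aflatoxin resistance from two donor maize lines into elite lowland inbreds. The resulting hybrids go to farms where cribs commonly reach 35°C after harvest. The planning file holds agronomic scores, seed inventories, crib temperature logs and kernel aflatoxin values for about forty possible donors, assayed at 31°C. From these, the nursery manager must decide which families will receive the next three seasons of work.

Assign no rows until the donors have been tested at crib temperature. A donor that looks excellent at 31°C can be as contaminated as a susceptible line at 35°C, and backcrossing would then spend three seasons transferring protection that fails on the farm.

1. Use the existing values only to make a shortlist. They identify promising donors but cannot show how their defences respond to heat.
2. Assay every shortlisted donor concurrently at 31°C and 35°C, adjusting the latter to the crib logs. This step matters most, because heat can weaken the kernel while barely restraining the fungus.
3. Use 10 g of intact, viable kernels per flask at 25% moisture, gas-permeable stoppers, one regional isolate and five days of incubation. Run at least three replicates on each of two occasions. Uniform conditions let you attribute changes to temperature.
4. Confirm that resistant and susceptible checks separate at 31°C. Retain hot runs in which they converge, since the resistant check may truly have failed.
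5. Include killed kernels in both incubators. A rise with heat confined to living kernels points to the host, whereas low toxin in killed kernels points to fungal suppression. Autoclaving may alter wax and cuticle, so this does not isolate the embryo's role.
6. Record both spores and toxin, because neither can stand in for the other.
7. Analyse log values for donor, temperature and their interaction. Compare donors within temperatures, as a pooled average can conceal a collapse.
8. Test finalists separately with a shallow cut over the embryo, since damage can also remove resistance.
9. Give the rows to families from the two donors with the lowest worst-temperature toxin means. If all fail hot, obtain new donors first.
10. Reserve field plots, because these assays do not establish preharvest resistance.

Evidence for heat failure comes from few lines at constant temperatures, so judge each donor on its own results.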